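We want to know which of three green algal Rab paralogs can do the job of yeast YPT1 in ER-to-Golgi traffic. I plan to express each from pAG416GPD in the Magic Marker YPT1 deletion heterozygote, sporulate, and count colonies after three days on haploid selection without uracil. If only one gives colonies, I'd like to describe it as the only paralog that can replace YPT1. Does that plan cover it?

Your word "only" would rest on two negatives. Magic Marker plating can miss real rescue, including partial rescue, with Candida genes and even yeast's own. Findings vary from lab to lab, so check your algal plates against tetrads. With just two negatives, both essential to the claim, dissect both.

Transform the ordinary YPT1 heterozygote separately with each paralog, empty vector and YPT1 itself. Grow overnight without uracil, wash twice with water, and give the cells five days in 2% potassium acetate at 1–1.5 OD600 units per mL. Dissect on nonselective plates and keep them about a week.

Score G418-resistant spores that fail on 5-FOA as rescued, including little colonies and third survivors. Colonies consistently smaller than the YPT1 rescues indicate partial function.

Exclude a paralog only if empty vector gives at most two survivors per tetrad, YPT1 rescues, and many wild-type spores inherit the construct without any deletion spore being rescued. If both meet that standard, report the third as the only one that replaces YPT1 in your assay.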